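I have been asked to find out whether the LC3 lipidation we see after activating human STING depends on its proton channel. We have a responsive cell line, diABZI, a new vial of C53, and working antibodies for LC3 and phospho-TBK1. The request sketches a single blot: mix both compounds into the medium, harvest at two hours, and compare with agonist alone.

Mixing them means C53 is present before STING leaves the ER. That can strand STING in pre-Golgi puncta that still activate TBK1, so losing LC3-II while keeping phospho-TBK1 would not isolate the channel. I will first image an agonist-only time course with GM130, then add C53 when STING's Golgi fraction peaks, before LC3 puncta form, probably around an hour. I can still harvest at two hours. Labs differ on this trapping, so I will image both schedules and confirm that STING enters and exits the Golgi with delayed C53.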